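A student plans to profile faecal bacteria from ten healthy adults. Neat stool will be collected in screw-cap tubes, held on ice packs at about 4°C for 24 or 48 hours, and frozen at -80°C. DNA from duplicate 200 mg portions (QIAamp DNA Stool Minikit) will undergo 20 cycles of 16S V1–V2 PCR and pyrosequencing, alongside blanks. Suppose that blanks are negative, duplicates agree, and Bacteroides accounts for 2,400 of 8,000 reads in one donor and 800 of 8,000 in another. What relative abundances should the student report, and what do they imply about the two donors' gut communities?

Sequencing 16S amplicons samples the gene copies recovered from a specimen, so a taxon's share of the reads estimates its relative abundance. That share also reflects lysis efficiency, primer matching and gene copy number, which makes it most useful for comparing samples processed alike, as these are.

Could an extra day on ice packs have created the difference? Bacteroides would have to gain or lose nearly fourfold against the rest of the community. At about 4°C, gut bacteria barely grow, and DNA remains detectable even from cells that die, so any drift between 24 and 48 hours should be far smaller than that.

The student should report Bacteroides as 30% of reads (2,400/8,000) in the first donor and 10% (800/8,000) in the second. Negative blanks and agreeing duplicates support a real difference. Bacteroides is about three times as well represented in the first donor's sampled community, a gap of 20 percentage points. These are proportions, not cells per gram, and both fit the wide variation among healthy adults.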